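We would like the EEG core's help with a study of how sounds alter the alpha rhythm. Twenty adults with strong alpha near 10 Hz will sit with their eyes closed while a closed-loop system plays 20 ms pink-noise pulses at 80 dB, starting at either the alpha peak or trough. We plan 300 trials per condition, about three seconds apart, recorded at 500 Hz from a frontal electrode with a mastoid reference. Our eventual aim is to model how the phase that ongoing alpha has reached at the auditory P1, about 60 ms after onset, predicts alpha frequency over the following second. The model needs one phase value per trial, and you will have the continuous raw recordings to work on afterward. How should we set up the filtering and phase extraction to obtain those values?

The usual approach is a zero-phase alpha band-pass followed by a Hilbert transform, read at 60 ms. Its suitability depends on how far the filter reaches in time.

An 8–12 Hz passband has a temporal spread of roughly 1/(4 Hz) = 250 ms. Centered at 60 ms, it draws on the later auditory responses and on the very second whose frequency is to be predicted. A sound-induced frequency change could therefore shift the estimated phase and manufacture a relationship. Doubling the bandwidth still gives 1/(8 Hz) = 125 ms, and additional trials cannot average away this bias.

A causal filter read at 60 ms excludes later data, but it has a delay and may admit early evoked activity. Since the target is the phase that ongoing alpha has reached, projecting forward from before the sound is cleaner.

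The projection spans only 10 Hz × 0.060 s = 0.6 cycles. An assumed frequency error of 0.5 Hz adds 360° × 0.5 × 0.060, or about 11°. Tripling that gives about 33°, still well short of the 180° between conditions. Strong alpha also favors a good starting estimate. Simply using the peak and trough labels, however, would discard trial-to-trial targeting error.

The recommended plan is to cut the raw recording at each sound onset before any filtering, retaining the preceding second. With three-second spacing, this window begins about 3 − 1 = 2 seconds after the previous pulse, when its evoked response should have subsided. Apply an endpoint-corrected Hilbert transform with a band centered on each participant's alpha frequency, take the final phase, and advance it by 360° × prestimulus frequency × 0.060 s. Report this as the phase expected at P1 without perturbation.

This is very likely to give usable values free of poststimulus leakage. As one precaution, run the whole analysis on sham onsets in sound-free stretches, matched for phase, because phase and subsequent estimated frequency can be related even without a sound.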